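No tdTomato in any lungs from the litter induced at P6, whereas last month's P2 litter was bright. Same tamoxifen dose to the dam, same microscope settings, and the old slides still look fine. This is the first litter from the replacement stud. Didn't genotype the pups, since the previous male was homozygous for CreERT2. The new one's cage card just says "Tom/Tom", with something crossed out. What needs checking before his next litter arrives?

Check whether the new stud carries CreERT2, because he probably doesn't. "Tom/Tom" describes only the reporter, and if the old male was your sole source of Cre, these pups would all be dark whatever the dose.

Take an ear punch now and run PCRs for your specific driver and the reporter, with a known positive, a wild type and water. Include the dam and any tissue left from the dark litter, and ask whoever supplied him what was crossed out.

If he lacks Cre, replace him with a confirmed carrier, ideally homozygous. His coming litter will serve only as Cre-negative controls unless the dam carries it. If he is heterozygous, expect half the pups to inherit it, so a small litter could have missed out by chance. Either way, genotype every litter until the cross is confirmed.

If the dark pups do carry both alleles, suspect tamoxifen delivery, such as a bad preparation or a leaked injection. Heavier P6 pups get less per gram through milk, but that should reduce labelling rather than abolish it. Make fresh stock, dose a few genotyped pups directly at about 50 mg/kg, and look at the lungs three to five days later.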